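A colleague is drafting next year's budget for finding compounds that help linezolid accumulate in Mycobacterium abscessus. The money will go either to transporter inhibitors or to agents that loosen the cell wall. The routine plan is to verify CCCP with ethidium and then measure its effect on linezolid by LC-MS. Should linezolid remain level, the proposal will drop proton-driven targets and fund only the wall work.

The budget decision asks more of CCCP than it can deliver. At 50 µM, it can increase ethidium in this species while producing no detectable increase in linezolid. Yet lowering MAB_2303, a member of the proton-driven MmpL family, does increase linezolid. The proposed rule could therefore abandon exactly the sort of target being sought.

A workable revision is to deplete shortlisted transporters by inducible CRISPR interference for 18–24 hours, including uninduced cells, a non-targeting guide and same-family non-hits. Measure linezolid in live and fixed portions. An increase confined to live cells points toward efflux, while one in both points toward leakiness, which should be checked with calcein AM.

Next, compare complementation by the guide-resistant operon with a similarly expressed, predicted inactive version. Measure the drug again, because growth can partly recover without a detectable drop in accumulation. These results can identify a protein that limits drug levels without proving that it pumps.

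Record a flat result as "no detectable CCCP effect", and keep transporter targets in the budget until the genetic measurements are available.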